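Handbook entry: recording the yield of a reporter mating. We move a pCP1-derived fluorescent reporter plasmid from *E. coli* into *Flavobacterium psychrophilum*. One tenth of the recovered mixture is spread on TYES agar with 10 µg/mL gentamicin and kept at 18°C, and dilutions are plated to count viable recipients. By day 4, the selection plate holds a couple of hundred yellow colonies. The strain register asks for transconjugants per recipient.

The usual approach counts colonies as transconjugants, which fails when plasmid-free recipients also grow. Tetracycline-TYES can yield hundreds of these by days 6–7. These plates contain gentamicin, however, and day 4 is when real transconjugants are expected. Proceed as usual.

1. Count today, checking that the routine plasmid-free mating is blank, because that validates the plate batch.
2. Restreak several colonies and extract plasmid, because stocks need confirmation.
3. Multiply the count by the fraction confirmed and divide by (0.1 × total viable recipients), because you plated one tenth.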